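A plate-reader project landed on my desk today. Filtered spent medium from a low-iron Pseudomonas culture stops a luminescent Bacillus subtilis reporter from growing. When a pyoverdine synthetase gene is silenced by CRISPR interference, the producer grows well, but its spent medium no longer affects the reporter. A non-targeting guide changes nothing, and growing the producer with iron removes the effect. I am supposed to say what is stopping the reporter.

What actually differs between these wells? Each receives everything the producer secreted. Silencing the synthetase removes pyoverdine along with anything that relies on its machinery or signal, just as a deletion would. Iron represses that same pathway, so I cannot count it as a second line of evidence.

The experiment I need most is an add-back. I will capture pyoverdine on C18, wash with water, elute with 70% acetonitrile, dry off the solvent and check purity by HPLC. Then I will titrate it into the silenced strain's spent medium, bracketing the concentration in the active filtrate. Iron-saturated pyoverdine and solvent get their own wells.

I also want filtrates from several low-iron media, measured for pyoverdine and compared as extracts in one assay broth. A harmless sample rich in pyoverdine would argue that it is not enough.

If the native dose restores full inhibition and activity purifies with pyoverdine, I can name it. If it barely slows growth, I will fractionate both cultures and assay every fraction. For now, I can only report dependence on the pathway.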